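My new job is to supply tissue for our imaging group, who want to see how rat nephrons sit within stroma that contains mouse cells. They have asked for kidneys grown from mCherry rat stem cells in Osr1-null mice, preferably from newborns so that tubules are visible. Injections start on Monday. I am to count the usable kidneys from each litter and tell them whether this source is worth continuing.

I should dissect at E13.5 and grow the tubules in culture. Newborns would probably yield nothing, since kidneys form only above about 30–40% rat cells in the tail, and those embryos seem not to last past E14.5. That figure is tentative, so I'll check it by plotting each genotyped null's kidney count against its tail mCherry percentage from flow cytometry. Empty litters below that range won't condemn the source. Any rudiments will get five to seven days on filters in DMEM with 10% serum before I hand them over.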